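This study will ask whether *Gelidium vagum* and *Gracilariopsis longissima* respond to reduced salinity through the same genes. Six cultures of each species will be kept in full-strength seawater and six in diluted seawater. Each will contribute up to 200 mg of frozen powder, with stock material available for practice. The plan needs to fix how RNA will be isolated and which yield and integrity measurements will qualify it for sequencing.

Both species are agar-producing reds in which the customary extraction for polysaccharide-rich tissue performs badly. Phenol-free guanidine lysis with a silica column gives several times as much RNA from them as CTAB with lithium chloride, and preserves it better. With so little tissue, choosing CTAB could cost us whole replicates. We will also avoid the RNeasy PowerPlant kit, which yields poorly in these algae, and QIAzol, which gives less intact RNA.

The planned extraction is comparable to the standard RNeasy Plant Mini kit.

1. We will add 150–200 mg of still-frozen powder to 0.5 mL of buffer containing 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, and vortex for one minute.
2. We will clear the lysate at 15,000 × g for five minutes.
3. The supernatant will be mixed with its own volume of absolute ethanol and passed through a silica RNA column.
4. The column will receive one wash with 400 µL of 3 M sodium acetate and two with 500 µL of 70% ethanol.
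5. After a drying spin, RNA will be eluted in 20 µL of water.
6. Every extract will receive a precautionary DNase treatment.

Samples will qualify if they then contain more than 1 µg of clean RNA with a 28S/18S ratio of 1.0 or above. We will report both values by species and salinity.

The basis of the column's advantage is unproven, and its size could vary with collection site or season. We will therefore run stock material first. Should that miss the target, we will compare three equal portions of one powder by column with three by CTAB, solely to select a working method. If both fail, we will try another CTAB recipe or the specialist kit. Provided that the stock material passes, all experimental cultures will be extracted by guanidine and column, with salinity treatments balanced across batches.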